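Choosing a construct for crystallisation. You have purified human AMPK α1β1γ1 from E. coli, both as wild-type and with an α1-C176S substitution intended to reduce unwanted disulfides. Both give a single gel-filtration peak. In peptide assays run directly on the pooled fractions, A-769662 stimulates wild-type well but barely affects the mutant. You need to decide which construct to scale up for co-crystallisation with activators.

This pattern arises during expression. Wild-type autophosphorylates β1-Ser108 on roughly 60% of molecules, stabilising the drug pocket, whereas C176S emerges without detectable phosphate there. Rejecting the mutant now could waste a functional construct. Evidence is limited, so blot both stocks for pSer108, pThr172 and total subunits, and check that A-769662 plus AMP activates the mutant. Then incubate both with CaMKK2 and MgATP until both sites plateau, since Thr172 phosphorylation allows Ser108 autophosphorylation. Repeat the drug assay on this matched material, and choose your construct from those results.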